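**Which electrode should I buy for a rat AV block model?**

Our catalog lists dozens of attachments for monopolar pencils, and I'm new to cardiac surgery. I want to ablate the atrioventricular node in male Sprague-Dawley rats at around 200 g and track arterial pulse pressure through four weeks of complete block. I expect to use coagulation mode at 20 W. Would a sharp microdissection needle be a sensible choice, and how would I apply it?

Nearly everyone's first thought is a sharp needle, since the node is below the surface. Unfortunately, in the rats you describe, needles embedded at 20–25 W often get stuck and the animals bleed out. You can get four-week block in most of them just by touching the surface with a smooth tip. Even then, budget for roughly 10% mortality.

You can make the electrode yourself:

1. Round off and polish one end of a straight iron wire measuring 0.8 mm by 3 cm. Mount it on your pencil using insulating tape. Skip the 2.0 mm options, which usually hit the aorta with fatal results.
2. Set up anesthesia, ventilation and analgesia, with the return pad against the rat's back.
3. Make a right thoracotomy between the third and fourth ribs, and hold the right auricle back with a sterile cotton swab.
4. Locate the fat pad lying between the auricle and the aortic root. Park the tip between that pad and the aorta. Don't push into the muscle or brush the artery.
5. Give your 20 W for 5 seconds in coagulation mode.
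6. Watch the ECG for a slow, even ventricular rhythm that ignores the P waves. If there is no block a minute later, repeat, but never go beyond two applications.
7. Keep a close eye on the rat for two hours, and run five-minute ECGs on days 7, 14 and 28.

You will hear from people whose needles work fine, because this really does differ between labs. To see where you stand, try a needle and the wire on fresh cadaver hearts at your settings, checking for sticking, tearing and space around the aorta. A needle that comes away cleanly is still an option. If it grabs, go with the wire.

Cadavers won't tell you about bleeding or block, so finish with a small approved pilot. Count first-hour bleeding deaths and day-28 block across every operated rat, and keep the electrode that does well on both.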